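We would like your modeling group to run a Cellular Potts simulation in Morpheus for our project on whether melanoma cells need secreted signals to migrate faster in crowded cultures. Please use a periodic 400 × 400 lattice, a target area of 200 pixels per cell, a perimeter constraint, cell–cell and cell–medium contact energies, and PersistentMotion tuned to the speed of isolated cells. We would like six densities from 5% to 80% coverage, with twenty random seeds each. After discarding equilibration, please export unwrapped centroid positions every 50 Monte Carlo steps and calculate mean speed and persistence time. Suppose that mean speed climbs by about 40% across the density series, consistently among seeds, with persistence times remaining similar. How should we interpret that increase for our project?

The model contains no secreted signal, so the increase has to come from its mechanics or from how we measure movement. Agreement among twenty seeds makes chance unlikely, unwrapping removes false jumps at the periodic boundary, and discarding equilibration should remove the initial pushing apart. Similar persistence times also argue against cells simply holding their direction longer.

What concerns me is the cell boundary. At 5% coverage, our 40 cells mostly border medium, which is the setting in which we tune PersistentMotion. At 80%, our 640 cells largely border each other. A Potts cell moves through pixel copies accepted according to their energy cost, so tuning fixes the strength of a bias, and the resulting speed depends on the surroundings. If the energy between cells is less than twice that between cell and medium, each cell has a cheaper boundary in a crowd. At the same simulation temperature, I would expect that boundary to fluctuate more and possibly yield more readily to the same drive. Before tuning those energies, though, I need to ask whether the boundary yields so far that the cell comes apart. Your specification has no connectivity rule, and a cell can stay near its target area and perimeter while its pixels form separate islands. With PersistentMotion pushing them together, crowded cells might fragment and move through one another. We would still calculate a centroid for each label, and could report fast migration precisely where solid cells would obstruct each other. Consistent seeds offer no protection, since they all share the same rules.

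My reading is that the 40% increase is suspect and should not yet be used to argue that secretion is unnecessary. I would save the cell label images, plot the fraction of disconnected cells against coverage, and rerun the series with the ConnectivityConstraint in Morpheus, making sure that isolated speed still matches. If the gain goes away when cells stay whole, we should discard it as an artifact. If it remains, we can then ask which contact rule produces it.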